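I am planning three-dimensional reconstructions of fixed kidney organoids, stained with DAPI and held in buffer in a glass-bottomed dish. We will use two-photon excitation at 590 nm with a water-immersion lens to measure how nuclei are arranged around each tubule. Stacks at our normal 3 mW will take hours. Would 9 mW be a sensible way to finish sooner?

Possibly, but compare fading for equal light collected. In antifade-mounted cultured cells, that step accelerates DAPI fading 3–9 times, below the cubic prediction of 27. The mountant might be responsible, so assume neither figure in buffer.

Bleach three untouched fields per power in spare organoids, at constant gain without clipping. Graph fractional signal against summed background-corrected counts, scaled by each nucleus's brightness in a preliminary image at one common low power. Reconstruct at 9 mW if that curve is no lower and tubules remain intact. Otherwise stay at 3 mW.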